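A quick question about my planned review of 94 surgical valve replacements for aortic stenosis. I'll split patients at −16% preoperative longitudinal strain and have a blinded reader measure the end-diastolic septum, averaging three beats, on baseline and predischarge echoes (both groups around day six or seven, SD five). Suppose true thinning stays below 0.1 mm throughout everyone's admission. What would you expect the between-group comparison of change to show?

If nobody's septum truly thins by as much as 0.1 mm, the true difference in mean thinning must also be under 0.1 mm. An SD of five days makes me wonder about the later scans allowing more remodelling, but your limit holds for the whole admission, so even the latest scan has almost nothing extra to capture. Both groups are also scanned at about the same time. Timing can't create or hide anything meaningful here.

What remains is measurement scatter. Even with three beats averaged, a patient's measured change might have an SD of roughly 1 mm. With 94 patients, that gives a standard error for the group difference of roughly 0.2 to 0.25 mm, depending on the split, which exceeds any true effect available.

I'd expect mean changes near zero in both groups and most likely no significant difference between them, with a 95% confidence interval extending roughly half a millimetre either side of the estimate.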